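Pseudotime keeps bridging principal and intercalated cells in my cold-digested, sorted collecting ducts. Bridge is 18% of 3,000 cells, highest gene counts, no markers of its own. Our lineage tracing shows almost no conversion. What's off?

Your bridge is most likely principal and intercalated cell doublets. The highest gene counts, no unique markers and little conversion by tracing all point that way. These cells are joined by tight junctions, and cold digestion can leave pairs that survive sorting. Pseudotime then draws a path through the mixtures.

There are three contributors to consider, in this order:

- Incomplete dissociation fits best, since 18% far exceeds the roughly 2 to 3% random doublets expected for 3,000 cells on standard 10x chemistry. That rate counts only chance co-capture, so it sets no limit on attached pairs. Extend digestion with gentle trituration, or add a brief TrypLE step, accepting some stress response from warming. Gate on both forward and side scatter width and sort in purity mode.
- Cells may reaggregate after sorting. Keep them cold in calcium-free buffer with BSA, then filter, recount and load promptly.
- Ambient RNA can blur the groups, though it wouldn't explain the high gene counts. Use SoupX if low-level mixed expression remains after doublet removal.

The quickest check is to plot a principal score (Aqp2, Aqp3, Fxyd4) against an intercalated score (Atp6v1b1, Atp6v0d2, Foxi1), colored by UMI count. Then sum counts from random pairs of confidently assigned cells, one of each type, and project them onto your data. If they reproduce the bridge and match its mean expression better than either parent alone, doublets are sufficient to explain it. You can also run scDblFinder per library, but raise the expected rate, with 20% as a starting guess, because the default assumes random co-capture.

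Score cell cycle first and keep any distinct Mki67-positive group, since dividing cells can also have high counts and mixed markers. Remove the supported doublets, reporting them as putative, then recompute variable genes, neighbors and the embedding. Avoid a simple gene count cutoff, which also discards good cells. Collecting duct can contain rare transitional cells, so inspect any remaining mixed cells with normal counts. If they matter, stain sections for AQP2 and V-ATPase B1 and look for both within one cell by confocal microscopy. If the groups separate, analyze them separately and drop the connecting trajectory.

Before the next run, sort a few hundred events onto a slide with Hoechst and count attached pairs. If they persist, exclude events with twice the normal DNA content, which costs few cells in adult kidney.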